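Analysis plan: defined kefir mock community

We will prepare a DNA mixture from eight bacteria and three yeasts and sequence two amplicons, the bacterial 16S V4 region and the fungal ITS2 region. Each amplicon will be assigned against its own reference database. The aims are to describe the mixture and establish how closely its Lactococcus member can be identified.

Some mock community species lose resolution when two 16S regions are fitted jointly to the same bacterial references. Here only V4 contributes to bacterial identification and only ITS2 to yeast identification, so no organism is reconstructed from two regions.

We will therefore follow the standard workflow for each amplicon: trim primers, filter by quality, denoise, merge read pairs, remove chimeras and assign taxonomy. Relative abundances will be calculated within each marker. We will report one bacterial table and one yeast table, taking the Lactococcus identification directly from V4.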